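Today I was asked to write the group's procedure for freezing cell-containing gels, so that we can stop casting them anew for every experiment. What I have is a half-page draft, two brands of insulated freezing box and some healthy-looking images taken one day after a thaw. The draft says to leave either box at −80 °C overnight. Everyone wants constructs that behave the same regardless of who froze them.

The word I cannot justify yet is "either". Both boxes promise a degree per minute, but insulation and thermal mass set the real rate, and one could take around three times as long as the other.

So I need about four logged runs per box, with a suitable probe in a dummy vial of medium and everything loaded and prechilled as usual. I will time the stretch from −10 to −40 °C. Thirty minutes is on target, whereas ten would mean 3 °C/min and call for a change and another measurement. The procedure should specify the box, load, starting temperature and position, with the minimum hold taken from the slowest run.

Do the images spare me this work? They do not, because freezing injury can take days to surface as weak secretion, arrested growth and rising death. I will measure all three on days one and four beside unfrozen gels from the same casting, multiplying density by gel volume to get cell totals. Fast cooling is a likely but unproven cause of such injury, which is another reason to test our own constructs.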